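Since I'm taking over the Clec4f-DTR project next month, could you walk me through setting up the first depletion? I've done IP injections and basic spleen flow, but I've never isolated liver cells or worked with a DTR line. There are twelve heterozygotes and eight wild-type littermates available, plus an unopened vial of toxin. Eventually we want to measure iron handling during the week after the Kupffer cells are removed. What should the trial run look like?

Use the trial to confirm depletion and time the refill, since monocytes start replacing Kupffer cells within days.

1. Practise on two wild types, using collagenase IV and DNase at 37°C for 30 minutes. Keep the supernatant after the 50 g hepatocyte spin.
2. Reconstitute the toxin under your institution's safety procedure and freeze single-use aliquots at minus 80.
3. Give six heterozygotes one IP dose, matching the colony's established dose or the line's original paper. Harvest pairs on days one, three and seven.
4. Include two saline-treated heterozygotes and two toxin-treated wild types.
5. Stain for viability, CD45, F4/80, CD11b, Ly6C and TIM4. Expect over 90% loss on day one, with TIM4-negative replacements later.

Fix one lobe, because poor digestion mimics depletion. Bank unhaemolysed serum, liver and spleen for iron measurements.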